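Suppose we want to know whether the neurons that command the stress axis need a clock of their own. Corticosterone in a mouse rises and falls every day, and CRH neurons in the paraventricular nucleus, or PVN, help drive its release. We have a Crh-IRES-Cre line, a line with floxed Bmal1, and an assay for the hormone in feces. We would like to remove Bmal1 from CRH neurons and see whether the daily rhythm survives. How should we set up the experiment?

The decision that matters most is how many copies of Cre the animals carry. Habit says one, but here one copy leaves BMAL1 protein in PVN CRH neurons, presumably through incomplete recombination. The rhythm stays normal, and you wrongly dismiss the clock. Your knockouts should be Crh(Cre/Cre); Bmal1(fl/fl).

Getting them takes three generations. Cross the two lines and keep double heterozygotes. Cross those to Bmal1(fl/fl) and keep Crh(Cre/+); Bmal1(fl/fl). Then intercross these, and a quarter of the pups will be knockouts, with the rest serving as controls. Genotype both the wild-type and knock-in Crh alleles, because a Cre band cannot count copies.

You may worry about side effects of the knock-in. Address that by raising Crh(Cre/Cre); Bmal1(+/+) controls, and abandon homozygosity if they are abnormal or the insertion disables Crh. Pool control genotypes only if they retain BMAL1 and have similar rhythms.

The evidence is thin, comes from males, and is mixed across labs, so check deletion before expanding your colony. Give intraventricular colchicine 24 hours before perfusion and co-stain CRH and BMAL1 in floxed mice with one or two copies. Knockouts should lose BMAL1 in CRH neurons, keep it in neighboring cells and the suprachiasmatic nucleus, and have normal CRH neuron counts.

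Next, habituate the mice for a week and turn off the lights, since a light cycle can drive these neurons without BMAL1. After one dark day, collect feces every four hours for three days. For each mouse and day, divide mean corticosterone at circadian times 10–18 by the mean at 22–6, with 12 as subjective dusk. Apply a Rayleigh test to peak times, because averaging makes scattered peaks look flat.

Expect controls to peak early in the subjective night, and knockouts to have scattered peaks with about half the amplitude. Remember that CRH cells elsewhere are affected too, so a PVN-specific claim needs local manipulation.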